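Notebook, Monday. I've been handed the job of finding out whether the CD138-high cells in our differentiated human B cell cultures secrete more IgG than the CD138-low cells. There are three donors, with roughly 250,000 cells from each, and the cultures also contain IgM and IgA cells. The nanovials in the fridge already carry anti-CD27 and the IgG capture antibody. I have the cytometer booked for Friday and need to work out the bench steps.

Normally I'd load on ice and assume nothing happens until warming, but cold plasma cells still let out some IgG. In a packed pellet it can land on any nanovial and stay there. My CD138-low cells could then look like secretors purely because of their neighbors.

So I need soluble anti-IgG in the tube first. I'll put each donor's washed, chilled cells in 50 µL and add 1.4 µg in 5 µL, which makes about 25 µg/mL. I must pick the unconjugated stock, as the biotinylated one would stick to the streptavidin. The cells go straight onto 350,000 nanovials, then sit on ice for an hour with 1 mL of biotin-free medium.

Before anything gets warm, I'll do two cold strainer rinses, or the blocker will soak up what I want to measure. I'll stop collection at 30 minutes, since saturation could hide the very difference I'm after.

I don't know how much blocking will help these cultures. I'll run a spare aliquot without it and compare the IgM and IgA cells' background.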